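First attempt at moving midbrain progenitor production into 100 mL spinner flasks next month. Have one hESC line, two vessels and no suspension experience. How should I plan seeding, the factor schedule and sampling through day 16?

Run one spinner first alongside your usual adherent culture, saving the second for an improved attempt. Beforehand, test three CHIR doses in low-attachment six-well plates on a shaker, because the optimum can shift in suspension.

Seed 30 to 50 million single cells, over 90% viable, in 100 mL of pluripotency medium with 10 µM Y-27632. Start around 50 to 60 rpm and induce after one or two days, when aggregates reach 100 to 200 µm. Siliconize glass vessels to prevent sticking.

Keep your adherent schedule if it works. Otherwise, use 10 µM SB431542, 100 nM LDN193189, 300 ng/mL SHH C24II and roughly 0.7 to 1 µM CHIR on days 0 to 9. Follow with 100 ng/mL FGF8b until day 16, adding 20 ng/mL BDNF and 200 µM ascorbate from day 11. Exchange nearly all the medium at switches and half daily otherwise, settling only briefly because aggregates fuse.

Check diameter, glucose and pH daily, sampling while stirring. Count and stain on days 0, 4, 9 and 16, looking for OCT4 loss, then FOXA2, and finally over 70% FOXA2/LMX1A with OTX2 and EN1.

If only EN1 is low, revisit CHIR, FGF8 and hedgehog duration, since early withdrawal can limit EN1 even with widespread FOXA2. Extension may not help in suspension, so compare shaker wells with and without 2 µM purmorphamine on days 1 to 16, counting EN1/LMX1A double-positive cells.

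If aggregates approach 400 µm, add 10 rpm, and slow down if debris rises. If they won't form evenly, make them in microwells and transfer them.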